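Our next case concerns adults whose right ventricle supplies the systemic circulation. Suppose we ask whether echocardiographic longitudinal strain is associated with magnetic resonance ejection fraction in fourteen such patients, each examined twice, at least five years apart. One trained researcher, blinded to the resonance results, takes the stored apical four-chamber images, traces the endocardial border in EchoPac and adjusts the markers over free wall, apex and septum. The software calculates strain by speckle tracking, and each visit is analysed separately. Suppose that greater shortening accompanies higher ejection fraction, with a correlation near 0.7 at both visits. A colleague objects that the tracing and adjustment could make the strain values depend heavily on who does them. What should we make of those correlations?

Your colleague is right that tracing matters, especially in a heavily trabeculated systemic right ventricle, where border placement can shift strain by a few percentage points. The question is whether that could produce a correlation of 0.7.

With one reader, a consistent habit of tracing further in or out mostly shifts or rescales all the values, which leaves the correlation unchanged. Inconsistent tracing adds noise, which tends to weaken it. To manufacture the association, the errors would have to follow the resonance ejection fraction, and the reader is blinded to that. A visual impression of poor contraction might nudge the adjustments, but the software calculates strain from tissue motion, and such nudges are unlikely to rival the real differences between patients.

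The larger limitation is precision. With fourteen patients, 0.7 has a 95% confidence interval of roughly 0.3 to 0.9. Finding it again five years later is reassuring, although these are the same people and so not an independent sample.

I would take the correlations as real evidence that greater longitudinal shortening accompanies higher ejection fraction in these patients, with the exact strength uncertain. The objection bears on whether another reader would obtain the same absolute values or could use the same cut-off. A second reader's measurements would address that, but the association stands without them.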